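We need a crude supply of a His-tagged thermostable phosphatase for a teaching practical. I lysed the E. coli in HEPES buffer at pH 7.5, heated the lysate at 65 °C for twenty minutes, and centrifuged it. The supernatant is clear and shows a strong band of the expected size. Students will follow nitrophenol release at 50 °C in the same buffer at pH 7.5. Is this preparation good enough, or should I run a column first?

Go ahead with the heated supernatant. Heat-enriched enzyme can precipitate when it is moved from a neutral preparation into an acidic assay, and that would be a reason to use unheated affinity purification. Your students will work in the preparation buffer at the same pH, so that shift never happens. Do the usual small pilot by holding an aliquot under class conditions for the assay time, spinning it, and confirming that the enzyme stays in the supernatant and releases nitrophenol. If it passes, dispense the batch without running a column.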